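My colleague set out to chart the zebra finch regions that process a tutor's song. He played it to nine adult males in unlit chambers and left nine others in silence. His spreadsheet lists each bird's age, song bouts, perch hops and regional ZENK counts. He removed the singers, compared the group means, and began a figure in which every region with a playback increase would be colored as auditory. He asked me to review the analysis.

The hop counts were recorded but never used, and they should have governed inclusion. Darkness does not keep listeners still, and movement raises ZENK around the song nuclei, so his figure could credit hearing with the effects of hopping. Someone who has not seen the staining should set a cutoff from resting controls and apply it to both groups. He should then compare only awake, silent, still birds, reporting movers separately. If too few remain, he needs more birds: the number wanted divided by the fraction qualifying, or double if half qualify.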